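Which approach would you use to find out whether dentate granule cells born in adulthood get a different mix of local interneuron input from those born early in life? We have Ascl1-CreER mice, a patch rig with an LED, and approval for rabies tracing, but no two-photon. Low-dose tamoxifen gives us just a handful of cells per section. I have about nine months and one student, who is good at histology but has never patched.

I'd use rabies tracing with interneuron staining, which suits your student. Learning to patch could take half your time.

The catch is that Ascl1-CreER is off in mature granule cells, so a Cre-dependent helper AAV given later won't recombine, and AAV given early can kill newborn cells. Use a retrovirus carrying TVA, G and a fluorophore, if your approval covers it. A Cre-dependent TVA/G mouse also works if already available, though its labelled progenitors keep adding younger starters.

- Inject retrovirus at about P5 or eight weeks, give both groups EnvA rabies at sixteen weeks, and perfuse seven days later.
- Pilot three mice first, then aim for six to eight per group, plus two without helper and two without G to measure local background.
- Stain for parvalbumin, somatostatin and GABA, and compare each subtype's share of labelled interneurons per mouse. Exclude starters from that count, and check that they're granule cells.

If spread is poor by month three, use your sparse tamoxifen labelling with a reporter for confocal counts of parvalbumin and CB1 boutons apposed to gephyrin on individual cells. Induce a few pup and adult cohorts now so that this fallback is ready.

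Optogenetic patching is better if you need synaptic strength, but would take interneuron driver lines and an experienced collaborator.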